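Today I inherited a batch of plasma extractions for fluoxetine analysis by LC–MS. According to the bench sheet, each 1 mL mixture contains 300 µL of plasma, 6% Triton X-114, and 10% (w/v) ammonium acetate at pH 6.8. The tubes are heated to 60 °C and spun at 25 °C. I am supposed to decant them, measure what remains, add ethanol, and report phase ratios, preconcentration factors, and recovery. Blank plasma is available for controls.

My first thought is whether decanting will leave only the extract. It can fail at 20–30% ammonium acetate, where the surfactant may end up between two aqueous layers and the lower one has to come out by microsyringe. This batch uses 10%. Under these conditions, there should be two layers with the surfactant at the bottom, so decanting is the right procedure and I will follow the sheet.

1. I will glance at the tubes as they leave the centrifuge, as I normally would, to locate the viscous bottom phase.
2. I will pour each aqueous layer into a labeled tube, taking care to keep the surfactant behind, and record the aqueous volume.
3. I will give the retained phase the usual brief second spin to check that it has drained properly.
4. I will measure its volume, Vs, before any solvent goes in. Something around 100 µL would be plausible for a 1 mL mixture, although my calculations will use the actual readings.
5. I will add ethanol, mix until the extract is uniform, and write down the final volume.
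6. I will divide Vs by the aqueous volume to get the phase ratio. The theoretical preconcentration factor will be 300 µL/Vs, labeled as relative to plasma. For the solution we inject, I will replace Vs with the final diluted volume.
7. I will obtain recovery by dividing the response of blank plasma spiked before extraction by that of blank extract given the same amount afterward. The saved aqueous liquid will show whether much fluoxetine escaped extraction. Comparing the spiked extract with a matching solvent standard will give me the matrix effect separately.

Nothing here calls for an extra separation step. I would look at the layering afresh if we changed the salt, surfactant, matrix, pH, or temperature, but this batch can go ahead as written.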